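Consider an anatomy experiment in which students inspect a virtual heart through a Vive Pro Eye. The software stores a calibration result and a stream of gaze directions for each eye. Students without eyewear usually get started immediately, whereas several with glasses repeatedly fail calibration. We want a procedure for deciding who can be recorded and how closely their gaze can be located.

Every gaze estimate depends on a clear image of an eye lit by infrared illuminators. The display reaches the eye by a different path, so seeing it clearly cannot establish that the illuminators are uncovered.

Glasses can interfere in three ways. Their frames can push the lower rubber flaps against the headset lenses and over the illuminators. Their lenses, like the headset's, can fog. Finally, reflections, distortion, or the frames themselves can disrupt the image. All three produce the same failure message, but the first two are readily fixed. It follows that failure alone cannot justify exclusion.

The procedure removes those two causes first. Warm the headset until all lenses remain clear during wear. At every fitting, fold the flaps down away from the lenses and verify that the frames leave them there. Calibrate with glasses on. Upon failure, remove the headset, inspect for both causes, refit, and repeat. If failure persists, try the student's own contacts. Support for these fixes is informal, so tally recoveries to learn how much they help.

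Since the third cause survives careful fitting, we must measure the remaining error. Present head-fixed targets spanning the heart's positions and depths. Omit the first 0.5 seconds of each, while the eye arrives, and retain the next second. For unit gaze vector g and unit eye-to-target vector t, each sample has error θ = arccos(g · t). Accuracy is the mean of θ, and precision is its standard deviation.

A frozen output would look deceptively precise, so count identical consecutive samples. Combining eyes can hide a faulty signal, so evaluate each separately. Refit whenever the error prevents telling structures apart.

Expect errors of roughly one to two degrees in the central field, with more scatter and more large misses through glasses. Gaze regions must therefore be sized from pilot recordings that include glasses wearers.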